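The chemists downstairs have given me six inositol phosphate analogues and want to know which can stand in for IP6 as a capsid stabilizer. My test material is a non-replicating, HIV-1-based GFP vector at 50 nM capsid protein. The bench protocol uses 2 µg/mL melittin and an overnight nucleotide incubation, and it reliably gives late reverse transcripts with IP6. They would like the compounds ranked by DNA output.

I can only measure rescue if the reaction fails without a stabilizer, and a good yield with IP6 does not tell me that. At this input, melittin under about 2.5 µg/mL can allow late DNA with no IP6 added. Partly stripped envelope may be holding the cores together. An inactive analogue could then look nearly as good as IP6.

Before spending any compound, I will make paired tubes with zero or 40 µM IP6 at 1, 2.5, 5, 10 and 20 µg/mL melittin. My first guess for the final dose is 10. After 16 hours at 37°C, I will divide each supplemented late DNA count by its unsupplemented partner. I want a dose where that quotient is high and has stopped climbing, with plenty of product left in the IP6 tube. Tubes without dNTPs will reveal any plasmid background.

The 2.5 figure has little evidence behind it, so I will trust my own curve and use the same vector batch and melittin lot for the ranking.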